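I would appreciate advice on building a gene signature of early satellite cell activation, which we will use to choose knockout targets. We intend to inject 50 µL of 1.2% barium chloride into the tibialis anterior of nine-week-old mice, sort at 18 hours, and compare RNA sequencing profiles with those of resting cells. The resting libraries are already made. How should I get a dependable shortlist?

Your reads will come from whichever cells survive the injection. At 50 µL, most satellite cells are gone by 18 hours and the remainder divide late, so your shortlist could reflect a depleted, delayed population.

Inject 10 µL of the 1.2% solution instead, and still expect to lose about half. Before making libraries, divide pilot counts per injured muscle by uninjured counts, confirm the loss on Pax7-stained sections, and report that fraction with the signature. The pilot matters because few volumes have been tested. Keep 50 µL for late regeneration endpoints, when the difference has faded.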